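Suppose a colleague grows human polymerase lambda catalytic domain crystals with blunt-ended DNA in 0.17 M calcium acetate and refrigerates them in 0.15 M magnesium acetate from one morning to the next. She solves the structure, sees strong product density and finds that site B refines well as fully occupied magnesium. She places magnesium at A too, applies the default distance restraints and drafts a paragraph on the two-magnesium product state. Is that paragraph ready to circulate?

It is not ready, because nothing she has done identifies the ion at A. Her site B result applies to B alone, and the product shows only that the reaction occurred. After this kind of treatment, most of site A can still be calcium. The basis for that is narrow, being occupancy refinement in one crystal form, but a few runs will test her crystal.

She should relax the restraints, which may be holding the oxygens at magnesium distances. She should then set her current model against one with sodium and one with calcium and magnesium sharing the position, looking at bond lengths, B-factors and residual peaks. If sodium and partial calcium fit equally well, she needs an anomalous map with visible sulfur or phosphorus peaks as a control.

Her statement that product formed stands either way. The metal label stands if magnesium refines near 2.1 Å without excess density. If distances approach 2.4 Å with extra density or an anomalous peak, she should refine a calcium fraction and rewrite the paragraph, without claiming that calcium catalyzed the reaction.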